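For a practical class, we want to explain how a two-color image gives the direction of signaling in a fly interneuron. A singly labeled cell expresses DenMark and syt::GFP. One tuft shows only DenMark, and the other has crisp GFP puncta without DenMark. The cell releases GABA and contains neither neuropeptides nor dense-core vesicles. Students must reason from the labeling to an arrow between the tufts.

After background subtraction, local GFP is roughly the sum of reporter on clear vesicles, reporter on dense-core vesicles and a faint transport signal. In peptidergic cells, the second term can dominate, so bright boutons cannot guarantee that clear-vesicle synapses would be visible.

Here that term is zero. Puncta consequently represent clear-vesicle clusters, and their visibility in one tuft makes their absence from the other meaningful. The standard reading holds without further markers. Ignore smooth shaft fluorescence, assign input to the DenMark tuft, and draw the arrow toward the punctate tuft.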